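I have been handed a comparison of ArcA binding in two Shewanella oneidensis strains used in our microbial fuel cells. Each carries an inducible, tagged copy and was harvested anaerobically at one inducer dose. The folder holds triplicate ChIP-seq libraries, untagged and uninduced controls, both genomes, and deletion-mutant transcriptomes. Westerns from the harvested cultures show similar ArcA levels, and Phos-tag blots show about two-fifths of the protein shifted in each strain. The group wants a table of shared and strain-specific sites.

My first question is whether one dose gives a fair comparison. It can fail when strains contain equal amounts of a regulator but phosphorylate it differently. That gap can be about fivefold and can conceal sites on either side. In that case I would run both strains at a low dose and one about four times higher, then read the lists against phosphorylation.

Here, however, the shifted fractions match in the very cultures used for ChIP. Abundance matches too, so fraction times abundance, my rough guide to the amount of phosphorylated ArcA, is similar. I can proceed with the existing libraries.

1. I will check library quality, map each strain's reads to its own genome, and align the genomes to pair corresponding regions.
2. I will call peaks, using the untagged and uninduced controls to identify background.
3. I will hold both strains to enrichment above four and an irreproducible discovery rate below 0.05. Sites passing in both go down as shared.
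4. I will plot enrichment in one strain against the other for every site, with separate panels for promoter and non-promoter peaks. Totals alone would tell me little.
5. I will revisit each missing site at a relaxed enrichment threshold so that a near miss does not become a biological claim.
6. I will inspect the remaining candidates for absent genes or altered promoters.
7. I will compare targets with the mutant transcriptomes, remembering that perhaps only a minority will qualify as directly regulated.

Findings on how phosphorylation affects peak recovery vary between laboratories, so anyone using these notes should check the plots from step 4 for a broad shift over identical DNA. Nothing in hand calls for another dose, and I will deliver the ordinary comparison with the blots attached.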